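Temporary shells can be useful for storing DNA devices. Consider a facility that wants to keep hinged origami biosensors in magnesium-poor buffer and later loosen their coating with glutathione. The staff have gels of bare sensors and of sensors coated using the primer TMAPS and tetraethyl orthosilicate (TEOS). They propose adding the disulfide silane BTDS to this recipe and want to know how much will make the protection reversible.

A shell need not resemble the mixture that produced it. TEOS appears to condense into a lasting framework while the bulkier BTDS lags behind, so protection can persist after reduction despite a fivefold surplus of BTDS. The facility should therefore eliminate TEOS and make up for the lost speed with quantity and time.

Multiply origami concentration by volume and by nucleobases per sensor to obtain moles of nucleobases. At 50 nM origami, add six times that amount of TMAPS, then 125 times that amount of undiluted BTDS, and rotate for four days. Increase both dose and duration if protection is incomplete.

Reversibility is judged on a gel. Aliquots spend three hours with or without fresh 10 mM glutathione, are washed, and then spend at least three hours in magnesium-free Tris-acetate-EDTA. Unreduced sensors should survive like TEOS-coated ones, whereas reduced sensors should fail like bare ones. Silica may remain, so hinge function needs its own test.

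Because laboratories disagree and data on mixtures are scarce, verify this behavior for each device.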